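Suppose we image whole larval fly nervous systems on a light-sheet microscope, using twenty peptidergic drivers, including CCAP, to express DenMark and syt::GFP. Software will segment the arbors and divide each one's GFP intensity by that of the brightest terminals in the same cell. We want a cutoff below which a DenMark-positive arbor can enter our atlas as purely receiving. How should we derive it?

Write an arbor's background-corrected signal as S = kN, where N is its density of output sites and k is the fluorescence associated with each. Your ratio is then (k in the arbor / k in the terminals) × (N in the arbor / N in the terminals). It measures relative output only if k is the same in both places.

You cannot assume that. CCAP midline arbors make clear-vesicle output synapses with S near zero, while peptide-rich fibres are bright. The reporter may be sorted chiefly into dense-core vesicles, or it may just be dim. Thus even a low cutoff will pass some transmitting arbors as purely receiving.

The other nineteen lines could go either way, so obtain a second measurement for each. Cross the driver separately to nsyb::GFP and syt::GFP, stain identically for GFP and peptide, and compare each arbor with a peptide-rich branch in that specimen. Have the software flag peptide-free segments positive only for nsyb::GFP. That reporter also misses parts of the CCAP midline, so two zero signals do not imply N = 0.

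Drop the cutoff, enter double blanks as "output not detected", and reserve electron microscopy for confirming the flagged arbors.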